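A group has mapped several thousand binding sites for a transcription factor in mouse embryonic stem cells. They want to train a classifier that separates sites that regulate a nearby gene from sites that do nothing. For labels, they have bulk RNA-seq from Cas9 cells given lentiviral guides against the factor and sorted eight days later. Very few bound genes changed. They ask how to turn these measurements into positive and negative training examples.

A negative label assumes that a real target would have changed visibly. To test that assumption, work out what the pool measures.

1. Editing produces a mixture. Even after sorting, only a fraction f of cells is null, because others retain intact or functional in-frame alleles.
2. Set a target's normal expression to 1 and its expression in null cells to r. With similar RNA content per cell, the measured fold change is R = 1 − f + fr.
3. Rearranging gives R − 1 = f(r − 1). The signal therefore needs null cells to be both present and still responding.
4. Initially there is no signal, since guide expression takes about a day and existing protein must decay.
5. Later, competition can lower f, even for a gene scored non-essential. For r = 0.25, R is 0.70 when f is 0.4 and 0.925 when f is 0.1. Compensation can also move r towards 1.
6. The signal can thus peak and disappear, showing at days 3–5 and fading by about day 7. Day 8 labels could teach the classifier that functional sites are inert.

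It follows that the labels need an early harvest, by default day 4, or day 2 if the factor is essential. The algebra does not fix those days, and experimental support is narrow and mixed. Check them by sampling days 2, 3, 4, 5 and 7, measuring frameshifts or protein loss and normalising the guide-positive fraction to a culture lacking Cas9. Select the earliest reproducible signature, before cells drop out.

Because f stays below 1, effects will be diluted even then. Use three guides and eight replicates of a few hundred sorted cells, against time-matched non-targeting and safe-locus cutting controls. Label bound genes as candidate positives at FDR below 0.1 and absolute log2 fold change above 0.2, checking consistency across guides, neighbouring days and a separate experiment. Some may still be indirect. Draw negatives only from well-measured genes that also stay unchanged early.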